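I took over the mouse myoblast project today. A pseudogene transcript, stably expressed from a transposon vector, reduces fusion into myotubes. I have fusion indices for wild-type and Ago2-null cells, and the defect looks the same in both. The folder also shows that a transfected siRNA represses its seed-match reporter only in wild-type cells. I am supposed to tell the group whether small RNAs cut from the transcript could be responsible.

What has this knockout been shown to block? So far, I only know about a transfected duplex. Our transcript is made continuously, and expressed hairpins can keep repressing through their seeds after Ago2 loss has stopped an siRNA. Mice have three other Argonautes, and seed repression needs no slicing. Perhaps steady expression helps load them, though that is unproven. The evidence for the mismatch is narrow and other labs' results are mixed, so I need to check it in myoblasts.

I'll put two established seed-acting shRNAs and a scrambled hairpin into comparable transposons, each with a seed-match reporter as its readout. Both genotypes will get our usual selection and differentiation schedule. I'll confirm expression and compare every construct with its own negative control in the same genotype.

If the hairpins go silent without Ago2 while fusion stays poor, I can argue against RNA interference. If they keep working, I'll remove more Argonautes, measure Ago4 and rerun them. Until then, I'll tell the group that Ago2 is dispensable here and that small RNAs are neither excluded nor demonstrated.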